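Tools seldom reach every intended cell, and those they miss can distort a comparison. Soon after a mouse heart attack, a reporter leaves most activated fibroblasts unlit, probably because it appears later than their marker protein. Sorting on it therefore mutes differences in gene expression.

Likewise, small tracer injections into descending tracts overlook the earliest-born cortical neurons. Classifying the unmarked remainder by exclusion can misorder the birth of neuron types. Both problems call for positive evidence of each cell's identity.

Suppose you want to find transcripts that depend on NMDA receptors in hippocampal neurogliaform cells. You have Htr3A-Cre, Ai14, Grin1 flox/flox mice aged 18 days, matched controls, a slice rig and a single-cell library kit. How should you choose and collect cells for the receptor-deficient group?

Collecting by colour would presume complete deletion, and any spared cells would mask changed transcripts. Your red sample would be mixed, like the heart's negative fraction, and real targets could be discarded.

With this driver, roughly a quarter of red cells lack synaptic NMDA current and half have NMDA/AMPA ratios above 1. The cause is unknown. Delay, useful in hearts, brings no improvement from days 6–11 to 16–21.

1. Calibrate each driver separately, since Nkx2.1-Cre gives nearly complete loss with this allele.
2. Patch each cell with GABA receptors blocked. Record AMPA current at −70 mV, block it, and record NMDA current at +50 mV.
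3. Harvest individually, checking RNA quality.
4. Compare cells below the lowest control ratio with escapers from the same slices.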